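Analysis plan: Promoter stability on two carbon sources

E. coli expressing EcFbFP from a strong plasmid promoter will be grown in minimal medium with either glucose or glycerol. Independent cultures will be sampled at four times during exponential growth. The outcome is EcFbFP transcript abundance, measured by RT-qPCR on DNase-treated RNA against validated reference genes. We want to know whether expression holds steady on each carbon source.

Strongly expressed EcFbFP can lose fluorescence/OD in minimal medium despite constant transcription, through protein degradation and possibly flavin shortage. A fluorescence outcome would therefore call for iLOV checked against YFP. Our outcome is mRNA, whose measurement depends on neither protein survival nor flavin loading, so the standard analysis stands.

We will normalize efficiency-corrected transcript quantities to the reference genes, fit log abundance against time for each culture, and compare mean slopes between carbon sources, with confidence intervals. A decline will be reported as reduced transcript abundance, without additional reporter strains.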